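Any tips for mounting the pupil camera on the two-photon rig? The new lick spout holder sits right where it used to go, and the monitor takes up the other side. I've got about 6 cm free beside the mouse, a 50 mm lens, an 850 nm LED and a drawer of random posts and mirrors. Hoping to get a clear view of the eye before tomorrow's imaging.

I'd put a small mirror in the 6 cm gap and move the camera to wherever there's room. Set it about 3 cm from the eye at roughly 45 degrees, clear of the whiskers and the mouse's view of the monitor.

- Use a front-surface silver or gold mirror, since visible dielectric ones may reflect poorly at 850 nm. If it must sit in front of the screen, use a hot mirror, which passes visible light.
- Start with a total lens-to-eye path of 20 to 30 cm. If you can't focus that close, add about 10 mm of extension tube.
- Mount the LED separately and angle it so the glint misses the pupil edge. If the image is dark, check for an IR-cut filter in the camera.
- Add an 850 nm bandpass filter if you can borrow one, to reject monitor and laser light. Otherwise, the laser will probably make the pupil glow during scanning, so turn the LED down and track the bright pupil.

If the mirror won't fit, put the camera on a tall post and look down over the spout holder at about 30 degrees.

Focus today on a ruler at the eye position, aiming for at least 100 pixels across 4 mm. Tomorrow, set the exposure with the laser scanning, the monitor on and the objective's light shield fitted, since it can hide the eye.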